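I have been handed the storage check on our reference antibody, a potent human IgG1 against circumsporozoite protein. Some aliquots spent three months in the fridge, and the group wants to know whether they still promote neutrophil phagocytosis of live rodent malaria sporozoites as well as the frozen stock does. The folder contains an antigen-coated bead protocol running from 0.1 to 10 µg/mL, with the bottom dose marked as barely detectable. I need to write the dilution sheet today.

I can only see lost activity where uptake depends on dose, so I need the sloping part of the live-parasite curve. The folder is a poor guide to that. Beads can make a good antibody look far weaker than it is, and a few ng/mL may be plenty on sporozoites. At microgram doses, an aliquot that had lost half its activity could look perfect, and I might be killing parasites too.

I will make the old bottom dose my new top dose and run both stocks at 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL, plus buffer alone. Each well gets 10,000 fluorescent sporozoites from one preparation for 25 minutes at 37°C. Then I add 10,000 neutrophils, spin them together and allow another 25 minutes. Volumes must match because binding can deplete so little antibody.

This range is an extrapolation from sparse evidence, so I will try the frozen stock first. Once I find its midpoint, I will space doses closely around it and ask whether the refrigerated material needs more antibody for equal uptake.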